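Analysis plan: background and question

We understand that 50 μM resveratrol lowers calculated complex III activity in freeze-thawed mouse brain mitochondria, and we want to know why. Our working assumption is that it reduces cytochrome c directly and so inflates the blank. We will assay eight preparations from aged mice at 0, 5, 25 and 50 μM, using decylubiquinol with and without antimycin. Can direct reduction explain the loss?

We expect the loss at 50 μM and none at 5 μM. It appears to reflect a higher antimycin-insensitive rate with an undiminished total, but the chemistry is unsettled. Resveratrol might reduce cytochrome c, oxidize the quinol or carry electrons around the enzyme. Direct reduction that added equally to both cuvettes would cancel, so it could create a false loss only by running faster under antimycin. True inhibition, with a side reaction making up the total, also fits.

The primary analysis will plot total (T), insensitive (B) and sensitive (S = T − B) rates at every dose in the same absolute units. We will partition the loss as ΔS = ΔT − ΔB, using each preparation's vehicle and confidence intervals across preparations.

Where B rises and S falls, we will test resveratrol without mitochondria against cytochrome c, quinol and both. A positive result will establish a side reaction without excluding inhibition. A negative one will leave open a bypass needing mitochondrial material. In either case, we will report the opposing changes, leave inhibition unresolved, and try oxygen consumption first in seeking independent evidence.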